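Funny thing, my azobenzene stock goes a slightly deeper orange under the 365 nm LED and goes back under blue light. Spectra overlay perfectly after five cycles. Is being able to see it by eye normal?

Yes, that's normal, especially at stock concentrations. Light at 365 nm converts much of the trans isomer to cis, and although the strong UV band falls, the weak n to π* band around 430 to 450 nm gets stronger. That band absorbs blue light and provides most of the colour you see, so the cis-rich solution looks a deeper orange. Blue light drives it back to a mostly trans mixture, and the colour follows.

Spectra that overlay after five cycles are just what you want, showing reversible switching with no detectable fatigue so far. You can carry on using the stock.

The colour is a handy check that the LED is working, but it won't tell you how complete the switching is. A concentrated stock absorbs most of the UV near the surface, so mix it and irradiate until the spectrum of a diluted aliquot stops changing. If you need the actual isomer ratio, proton NMR straight after irradiation or HPLC monitored at an isosbestic wavelength will give it.

Bear in mind that blue light usually leaves some cis behind, so use a sample fully relaxed in the dark as your trans reference. Keep switched samples in foil, as room light shifts the ratio, and follow the dark recovery once in your working solvent and at your working temperature so you know how long you have to use them.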